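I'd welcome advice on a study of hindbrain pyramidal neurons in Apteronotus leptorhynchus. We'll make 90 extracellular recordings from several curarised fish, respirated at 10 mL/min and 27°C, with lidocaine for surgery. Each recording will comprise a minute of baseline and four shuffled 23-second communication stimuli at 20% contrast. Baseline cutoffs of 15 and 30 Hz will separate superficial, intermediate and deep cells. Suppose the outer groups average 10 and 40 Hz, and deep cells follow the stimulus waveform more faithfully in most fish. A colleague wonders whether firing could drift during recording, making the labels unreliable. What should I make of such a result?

From the neuron's position, little changes when the fish is paralysed. The electric organ of Apteronotus is derived from nerve, so its discharge continues under curare and the electroreceptors keep supplying their usual input. Lidocaine acts locally at the wound, and aerated water at 10 mL/min and 27°C is reasonable support for a small, immobile fish. A cell waiting its turn should therefore remain near its normal resting state.

Once the electrode arrives, the cell experiences a minute of baseline and 92 seconds of stimulation, or roughly three minutes with pauses. It adapts during each stimulus, but its label comes from the preceding baseline, and shuffling spreads carryover across stimuli. Electrode movement or slow changes in condition could shift its measured rate by a few hertz and relabel a cell near 15 or 30 Hz. Exchanging the outer labels, however, requires a change of at least 15 Hz, and a typical 10 Hz cell would have to triple its rate. That is unlikely in a well-isolated unit over minutes. Occasional boundary errors would mostly blur the group difference, and its recurrence across fish argues against one deteriorating preparation.

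During stimulation, a 40 Hz cell also has four times as many spikes with which to trace the waveform, and more room to slow down before falling silent. This could account for much of its advantage. It remains a real difference in what the cell transmits, and needs separating out only for a claim about fidelity per spike.

The result should be read as it stands: high-rate, putatively deep cells follow these stimuli more faithfully than low-rate, putatively superficial cells. Baseline rate is an established proxy for depth in these neurons, although the separated means follow from the cutoffs and do not independently confirm anatomy. Comparing the two halves of each baseline and plotting fidelity against continuous rate would answer the colleague without further recordings.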